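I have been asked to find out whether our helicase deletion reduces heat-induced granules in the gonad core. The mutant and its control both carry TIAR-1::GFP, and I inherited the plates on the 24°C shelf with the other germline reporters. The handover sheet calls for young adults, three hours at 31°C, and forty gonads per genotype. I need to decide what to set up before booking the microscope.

I need fresh cohorts grown at 20°C from hatching. The warm shelf guards against silencing, but it nearly eliminates large core granules, so both genotypes could look blank and hide a real defect. Seeing oocyte granules would prove little, because those survive warm rearing. I cannot assume that one cool night would rescue these plates. I will confirm that the GFP remains visible at 20°C and that most heated control cores respond before judging the mutant. The effect has had little independent testing, so I will heat one warm-grown control plate alongside.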